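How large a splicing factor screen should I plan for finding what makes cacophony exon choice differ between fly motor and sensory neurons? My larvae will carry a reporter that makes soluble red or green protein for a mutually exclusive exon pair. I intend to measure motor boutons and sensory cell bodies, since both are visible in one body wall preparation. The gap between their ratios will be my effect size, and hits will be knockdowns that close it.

Don't size the screen from that gap, because it mixes cell type with compartment. Within larval motor neurons, these reporters already favor the dominant exon more in boutons than in cell bodies. Selective transport and local translation of reporter transcripts might account for this. Your gap could therefore exaggerate or hide a splicing difference, and closing it need not mean that splicing has become alike. Keep the nerve cord, image motor and sensory cell bodies with matched, unsaturated settings, and base both your sample size and your hit calls on that comparison.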